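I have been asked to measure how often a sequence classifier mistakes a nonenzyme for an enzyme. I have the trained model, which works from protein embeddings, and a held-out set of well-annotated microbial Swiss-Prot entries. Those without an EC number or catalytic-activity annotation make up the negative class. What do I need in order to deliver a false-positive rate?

First I need to know what those labels establish. An empty field does not show inactivity. In sets like mine, only about 60% have support for a noncatalytic role, and roughly one in twenty has explicit catalytic annotation in current records.

With predictions hidden, I'll pull each negative's current name, family, EC and reaction annotations, catalytic Gene Ontology terms and caution statements. My ordered rules will screen for inhibitors, pseudoenzymes and noncatalytic subunits, whose names can mislead. Explicit catalytic annotation earns "enzyme", a strong hint earns "likely enzyme", and a supported noncatalytic role without catalytic evidence earns "nonenzyme". Thin or conflicting evidence means "uncertain".

Then I'll tabulate each grade's size and mean enzyme probability, and calculate the fraction flagged with and without the two enzyme grades. A material drop would tell me the rate depends on doubtful labels, though the smaller number would not be a corrected rate. I'll deliver the overall figure as positive calls among proteins lacking enzyme annotation, with the grade table beside it.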